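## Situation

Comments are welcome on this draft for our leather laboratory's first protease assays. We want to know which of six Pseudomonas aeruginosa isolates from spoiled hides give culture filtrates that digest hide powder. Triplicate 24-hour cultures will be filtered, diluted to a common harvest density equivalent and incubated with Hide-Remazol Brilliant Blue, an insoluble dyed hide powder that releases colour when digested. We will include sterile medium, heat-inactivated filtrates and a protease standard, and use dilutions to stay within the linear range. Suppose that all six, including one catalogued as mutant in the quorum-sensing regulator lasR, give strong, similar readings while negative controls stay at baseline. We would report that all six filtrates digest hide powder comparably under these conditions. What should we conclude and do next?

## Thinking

The proposed statement rests on similar colour readings reflecting similar digestion. The most plausible way for that to fail is a ceiling, where every filtrate exhausts the accessible substrate or saturates the reader and a weak producer looks strong. The draft already uses dilutions within the linear range, however, so that explanation does not survive.

Colour could also arise without proteolysis. Pseudomonas aeruginosa makes pigments, and medium might leach dye from the powder. Yet sterile medium and heat-inactivated filtrates stay at baseline, and the blue pigment pyocyanin should largely survive ordinary heating. Heat-sensitive release of dye from hide, alongside a working protease standard, is best explained by digestion. Unequal growth is an unlikely source of false similarity because filtrates are adjusted for harvest density, and triplicate cultures show the variation between preparations.

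The lasR isolate is the apparent surprise, since LasR is known to promote production of elastase and other secreted proteases. But loss of LasR does not guarantee a protease-negative culture at 24 hours. The Rhl system can restore some expression in stationary phase, some isolates operate it largely independently of LasR, and hide powder is attacked by several enzymes. The catalogued mutation might also leave some function, or the entry might be wrong. These possibilities cannot be separated by this assay, but under each of them the filtrate still digests hide powder. Resolving them would matter for a claim about regulation, which the draft does not make.

The straightforward reading is therefore much the stronger one, and it can be held with good confidence. Its wording is already limited to filtrates, hide powder and the conditions tested, so it implies nothing about which enzyme is responsible or which isolate spoiled the original hides.

The work should proceed as drafted, with no added experiments. Given the supposed results, the next step is to present the replicate values and controls and report that all six filtrates digest hide powder comparably under these conditions.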